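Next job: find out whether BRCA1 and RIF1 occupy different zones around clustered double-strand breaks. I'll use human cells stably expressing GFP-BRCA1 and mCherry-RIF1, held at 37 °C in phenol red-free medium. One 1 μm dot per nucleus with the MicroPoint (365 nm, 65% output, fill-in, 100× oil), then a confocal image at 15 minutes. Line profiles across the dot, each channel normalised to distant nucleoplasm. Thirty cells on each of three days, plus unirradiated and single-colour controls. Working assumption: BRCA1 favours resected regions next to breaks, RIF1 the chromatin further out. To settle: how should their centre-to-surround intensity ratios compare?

Resection extends a few kilobases at most breaks, so BRCA1 on those regions should stay largely within the irradiated dot. RIF1 follows 53BP1 over chromatin domains up to roughly a megabase, which can carry it a few hundred nanometres beyond the damage. Both should have accumulated by 15 minutes.

Could the zones blur together? The dot contains many breaks, and confocal resolution of roughly 250 nm will average their individual arrangements. Some RIF1 will therefore appear in the centre, between breaks. However, the profile measures the whole cluster, which is about four resolution widths across, and chromatin extending past its edge still adds RIF1 to the surround. Averaging should soften the contrast while preserving its direction. Using identical centre and surround windows keeps the channels comparable, and the single-colour controls cover bleed-through.

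On the working assumption, BRCA1 should have the higher centre-to-surround ratio, with a compact central peak. RIF1 should have the lower ratio, with a broader, flatter profile and possibly a central dip.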